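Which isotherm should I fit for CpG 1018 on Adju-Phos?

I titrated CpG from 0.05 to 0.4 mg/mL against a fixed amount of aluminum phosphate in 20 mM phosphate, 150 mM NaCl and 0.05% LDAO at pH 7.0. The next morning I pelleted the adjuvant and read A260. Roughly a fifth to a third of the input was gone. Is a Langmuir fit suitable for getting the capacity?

Before fitting anything, run aluminum-free CpG with and without LDAO through the same incubation and spin. Divide the blank-corrected A260 with detergent by that without to get recovery.

Your adjuvant is negative and should bind little CpG, so I'd suspect the LDAO. At 0.05%, it can apparently precipitate CpG in pH 7 saline without visible cloudiness. A single control containing LDAO would hide this by losing CpG too. Experience differs across labs, which is another reason to check.

If recovery falls short beyond replicate error, reduce LDAO and repeat. Fit only conditions with full recovery.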